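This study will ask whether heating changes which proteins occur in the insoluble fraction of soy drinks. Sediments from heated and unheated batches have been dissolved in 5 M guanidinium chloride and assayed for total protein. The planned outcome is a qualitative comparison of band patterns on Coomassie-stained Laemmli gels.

Cleanup will be held in reserve, because usable separation is possible even though guanidinium precipitates SDS. Every extract will be brought to 3 M with two volumes of water per three of extract, combined 4:1 with 5× Laemmli buffer, boiled, and loaded.

Electrophoresis will proceed at 80 V until precipitate is visible and the dye is inside the stacking gel, since earlier rinsing risks sample loss. With power disconnected, we will flush the wells and renew the running buffer, then complete the run. Because recovery is unestablished, well-separated standards with and without guanidinium will check for losses.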